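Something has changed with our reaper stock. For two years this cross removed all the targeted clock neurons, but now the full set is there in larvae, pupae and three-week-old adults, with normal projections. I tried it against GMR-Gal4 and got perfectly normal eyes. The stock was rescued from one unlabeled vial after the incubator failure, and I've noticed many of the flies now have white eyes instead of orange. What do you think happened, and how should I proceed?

The rescued vial was most likely the wrong stock or contaminated. White eyes suggest loss of the mini-white-marked UAS-reaper chromosome, and the normal GMR-Gal4 result points to the effector stock rather than your clock driver.

1. Request a verified replacement now, as this is the surest fix.
2. Meanwhile, cross five to ten orange-eyed males individually to GMR-Gal4 virgins. Working reaper should give small, rough eyes or lethality. If the insertion is on the X, score daughters.
3. Rebuild a balanced stock from any positive male, mating him to balancer virgins too. If none is positive, discard the stock, since orange eyes could mark another transgene.

Confirm clock neuron loss before resuming, set aside data collected since the rescue, and keep a labeled backup in another incubator.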